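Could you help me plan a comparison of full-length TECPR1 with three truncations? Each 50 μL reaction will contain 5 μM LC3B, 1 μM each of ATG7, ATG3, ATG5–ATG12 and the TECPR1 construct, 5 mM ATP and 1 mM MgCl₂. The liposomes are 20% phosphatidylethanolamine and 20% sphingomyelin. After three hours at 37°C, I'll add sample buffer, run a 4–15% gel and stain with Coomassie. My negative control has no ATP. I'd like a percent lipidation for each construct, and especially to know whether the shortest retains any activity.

Separate the liposomes from the soluble protein before you add sample buffer. Under these conditions, ATG7 and ATP generate a soluble form of LC3B that runs with LC3B-II, so even a dead truncation could look active. Your no-ATP lane won't warn you, because omitting ATP removes both fast species.

1. Add a matched no-ATG3 reaction for each construct, and keep the no-ATP control. Leaving out ATG3 prevents lipidation while preserving the soluble band.
2. Incubate everything together as planned.
3. With no detergent or sample buffer present, spin all reactions and controls, for example at 68,000 rpm for 15 minutes in a TLA100.1 rotor. LC3B-II pellets with the membranes, while LC3B-I and the soluble fast form stay in the supernatant.
4. Remove each supernatant completely and keep it. Liposomes left in that fraction make your result too low, so if they sediment poorly, try a longer spin or flotation.
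5. Bring the pellet and supernatant to the same final volume in sample buffer, such as 75 μL each. Load equal volumes side by side so that both lanes represent the same share of the reaction, then stain with Coomassie.
6. Measure the bands and calculate **% lipidated = 100 × fast pellet band / all LC3B bands in both fractions**. The fast supernatant band goes only in the denominator. If the pellet has negligible LC3B-I, this is simply the percentage of LC3B pelleted.
7. Do the same calculation for the matching no-ATG3 control and subtract it, since appearing in the pellet doesn't by itself prove lipidation.

Compare the four constructs using these corrected percentages. Call the shortest one active only if its fast pellet signal reproducibly exceeds its no-ATG3 background, however strong the fast band in its supernatant is.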